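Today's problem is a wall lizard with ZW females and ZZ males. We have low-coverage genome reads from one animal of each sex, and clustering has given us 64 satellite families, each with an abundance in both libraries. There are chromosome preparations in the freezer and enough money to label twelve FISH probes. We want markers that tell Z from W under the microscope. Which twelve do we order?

Start by normalizing to library size and dividing female abundance by male abundance. Now consider what that ratio contains:

R = (A_female + Z + W) / (A_male + 2Z)

Here A is the family's total autosomal amount, and Z and W are its amounts on those chromosomes.

You may want to order the top twelve. But if A is fifty times Z, fivefold enrichment on W gives 56/52, just 1.08. Equal amounts on opposite arms give 1, although that would be an excellent marker. And if our female happens to carry an enlarged autosomal cluster, it can top the list with megabases of excess, so demanding a large difference won't protect you.

So give at most six places to biased families, meaning R of at least 2, no male reads, or R below 0.75. Take the most abundant in each direction first, then work down. Keep strongly female-biased or female-only families even below 0.02% of the genome. Their ratios are noisy, but they can be exclusive to W.

Choose the other six or more regardless of R. This is the step that recovers what the ratio hides. Begin with families known from sex chromosomes in related lizards. Next take those sharing a RepeatExplorer supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on the suspected pair. Finish with clearly tandem families, both the most abundant and moderate ones, around 0.1–0.25%. The biggest may distinguish the pair or simply light every centromere, so try a few.

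Then hybridize several lizards per sex, including our sequenced two if possible. Score arm, position, site number and intensity. When both chromosomes label, orient the arms with a marker in a second color. Check consistency, because Z sites vary too.

These allocations are judgment calls from few species, and the evidence for rare families is thinnest. A barely differentiated W may have no diagnostic satellite.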